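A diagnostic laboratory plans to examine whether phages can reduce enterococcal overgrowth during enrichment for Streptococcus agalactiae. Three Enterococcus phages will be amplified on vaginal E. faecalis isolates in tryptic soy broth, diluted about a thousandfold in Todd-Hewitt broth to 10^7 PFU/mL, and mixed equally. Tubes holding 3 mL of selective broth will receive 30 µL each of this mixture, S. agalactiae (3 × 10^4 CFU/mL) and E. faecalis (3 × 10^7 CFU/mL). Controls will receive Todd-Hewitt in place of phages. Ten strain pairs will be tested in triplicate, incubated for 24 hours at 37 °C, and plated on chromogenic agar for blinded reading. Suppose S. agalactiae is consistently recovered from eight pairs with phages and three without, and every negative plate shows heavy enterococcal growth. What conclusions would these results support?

Let's start with what is in each tube. Every addition is diluted about a hundredfold, so we have roughly 300 streptococci, 3 × 10^5 enterococci and 10^5 phages per mL. That is about 900 streptococci per tube, so chance failure to inoculate won't explain the negatives. We have only one phage per three enterococci, but a few rounds of replication on a susceptible host can close that gap.

Could something else in the lysates be responsible? E. faecalis can make bacteriocins, and our Todd-Hewitt control wouldn't contain them. However, we dilute a thousandfold and then a hundredfold, leaving about one part lysate in 100,000. An inhibitor would need extraordinary potency to survive that dilution, and unlike phage it cannot multiply. Any inhibition of S. agalactiae would also lower recovery in the phage tubes, which is the opposite of what we see. We can set that aside.

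Next, what does a negative plate mean? Enterococci might suppress the streptococci in the broth, or simply hide their colonies on the agar. With a thousandfold starting excess, either is plausible, and heavy growth doesn't distinguish them. That limits what we can say about mechanism, but both are failures of detection caused by overgrowth, which is the problem we set out to address.

We can therefore conclude that the cocktail improves S. agalactiae recovery under these conditions, from three of ten pairs to eight, most likely by reducing enterococcal overgrowth. The two remaining failures fit limited host range or resistant regrowth, which we could separate by testing the starting and surviving enterococci for phage susceptibility. The results justify a trial on clinical swabs, although eight of ten is not an estimate of diagnostic sensitivity, because real specimens will bring more varied strains, loads and flora.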